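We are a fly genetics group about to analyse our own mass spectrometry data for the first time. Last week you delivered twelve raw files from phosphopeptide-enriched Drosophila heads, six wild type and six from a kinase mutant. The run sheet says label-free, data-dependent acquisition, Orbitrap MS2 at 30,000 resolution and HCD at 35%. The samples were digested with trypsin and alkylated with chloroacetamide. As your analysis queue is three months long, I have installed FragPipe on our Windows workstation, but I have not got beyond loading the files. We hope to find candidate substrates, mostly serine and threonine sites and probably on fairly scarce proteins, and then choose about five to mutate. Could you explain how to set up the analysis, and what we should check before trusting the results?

Start from FragPipe's built-in LFQ-phospho workflow, then adjust it for your collision energy.

- In Config, check that MSFragger, IonQuant and Python are set up. Load the workflow, mark the files as DDA, and assign two experiments with distinct bioreplicate numbers. Avoid spaces in paths.
- Download the full UniProt Drosophila melanogaster proteome with decoys and contaminants, since reviewed entries alone miss many proteins.
- Use trypsin, two missed cleavages, 20 ppm tolerances, fixed cysteine +57.0215 (correct for chloroacetamide), and variable STY phosphorylation, methionine oxidation and protein N-terminal acetylation.
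- Keep 1% FDR, PTMProphet localisation, normalisation and match between runs. Try one file first.
- Repeat that file in MSFragger's labile mode, which usually matches more spectra at 35% because most phosphate falls off. Untick variable phosphorylation and enter STY mass offsets of 0, 79.96633, 159.93266 and 239.89899. Enable delta mass localisation, a -18.01056 fragment remainder and neutral loss removal, and report mass shifts as variable modifications. Run PTMProphet in lability mode without the phosphoric acid loss. Use whichever search confidently localises more sites for all twelve files.

Before trusting the results, look for thousands of sites, similar counts across runs, mostly phosphorylated peptides (ideally over 70%), replicate correlations around 0.9, and no clustering by batch in PCA.

Analyse the site-level table in FragPipe-Analyst or limma, using log2 intensities, localisation probabilities of at least 0.75 and four or more values per genotype. Start with an adjusted p below 0.05 and a twofold decrease. Separately list sites consistently present in wild type but absent in mutants, as these may be your best candidates.

For your five, favour conserved sites fitting the kinase's motif, and ask us to inspect their spectra. Decreases can be indirect or reflect less protein, so check abundance in unenriched lysate and ideally confirm with a kinase assay before making flies.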